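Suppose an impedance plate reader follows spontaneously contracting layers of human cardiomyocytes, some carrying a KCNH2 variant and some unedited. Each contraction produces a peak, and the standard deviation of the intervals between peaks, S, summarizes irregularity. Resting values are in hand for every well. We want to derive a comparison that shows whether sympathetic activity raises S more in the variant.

Conventionally, one measures the change in S after isoprenaline, but this omits one route by which genotype acts.

Write ΔS = f(M, R), where M represents muscle properties and R the stimulus received. With nerves, R = R(N), because neuronal genotype N influences firing and transmitter release. KCNH2 variants can make sympathetic neurons hyperactive, altering both arguments. Bath dosing replaces R(N) with a constant. It can therefore lower S in mutants whose nerves would raise it, even under propranolol.

To restore R(N), fuse sympathetic organoids to the muscle, making all-control, all-variant and control-muscle/variant-neuron cultures. Block cholinergic input with 100 nM atropine, then excite the neurons with 30 µM nicotine. Since the response can be transient, calculate:

ΔS = S(first 30 seconds of nicotine) − S(baseline).

Subtracting the all-control ΔS from the all-variant value gives the total genotype effect. Subtracting it from the hybrid value holds M fixed and isolates the neurons.

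Smooth acceleration also raises S, so inspect traces. Support comes from limited work in rings, so verify that nicotine accelerates innervated controls and leaves neuron-free variant wells unchanged.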